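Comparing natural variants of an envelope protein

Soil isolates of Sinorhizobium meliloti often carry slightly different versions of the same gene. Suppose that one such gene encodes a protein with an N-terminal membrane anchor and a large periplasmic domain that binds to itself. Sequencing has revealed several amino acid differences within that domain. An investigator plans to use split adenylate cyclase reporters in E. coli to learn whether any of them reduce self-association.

Make the comparison with anchorless domains expressed in the cytoplasm. Complete proteins retain their natural orientation and are good for detecting binding, but weak and strong variants can turn equally blue.

Delete the tail and transmembrane helix, retain the entire periplasmic region, and supply no export signal. For each variant, prepare both T18 and T25 fusions, with the tag replacing the anchor. Establish that the reference domain signals well above empty vectors, then spot all variants on the same plate. Suitable starting conditions are 100 µM IPTG, 40 µg/mL X-gal, and overnight growth at 30°C.

Loss of color suggests weaker association, provided that immunoblotting shows intact fusions. Run full-length pairs alongside, but do not let their normal color override that finding.

Domains that require periplasmic disulfides or cofactors are unsuitable, as are proteins that associate through the helix. When the reference domain is negative, use cysteine crosslinking of the complete protein. The generality of the anchorless assay is not established, so crosslink selected affected and unaffected variants in any case.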